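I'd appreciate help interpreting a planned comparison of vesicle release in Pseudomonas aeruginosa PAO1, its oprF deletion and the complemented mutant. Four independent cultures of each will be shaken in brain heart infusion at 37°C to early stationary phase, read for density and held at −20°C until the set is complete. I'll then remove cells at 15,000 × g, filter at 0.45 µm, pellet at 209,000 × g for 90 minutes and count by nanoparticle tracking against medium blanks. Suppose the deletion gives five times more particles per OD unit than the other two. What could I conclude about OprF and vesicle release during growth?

Your cultures are frozen before the cells are removed. Freezing and thawing without cryoprotectant damages cells, releasing membrane fragments that pass the filter, pellet and count as vesicles. OprF anchors the outer membrane to peptidoglycan, so the deletion may well shed far more during thawing, and even slight breakage could rival genuine release. Complementation would rescue that fragility too, and medium blanks cannot reveal it.

Repeat with cultures spun and filtered fresh, freezing only the cell-free supernatant. As planned, you could conclude that losing OprF yields more particles from frozen and thawed cultures, but not that it increases vesicle release during growth.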